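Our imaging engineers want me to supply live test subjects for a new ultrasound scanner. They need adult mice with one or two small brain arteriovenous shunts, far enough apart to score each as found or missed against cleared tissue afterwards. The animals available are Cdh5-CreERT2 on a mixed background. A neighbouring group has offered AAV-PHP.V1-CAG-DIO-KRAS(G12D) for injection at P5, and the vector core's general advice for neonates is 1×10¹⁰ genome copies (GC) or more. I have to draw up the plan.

What the engineers need is a number of targets, so that number should set my dose. The core's advice is for getting a gene into many cells. Even a tenth of it, 1×10⁹ GC, can give about 60 malformations and early deaths. Nobody could score those one by one in adults.

The rough guide for P5 is one lesion per 1.6×10⁷ GC, which puts two near 3×10⁷ GC. It is weakly established, and I cannot assume it holds on our background or with a borrowed lot. I will treat it as the centre of a calibration at 1×10⁷, 3×10⁷ and 1×10⁸ GC, shifting the range if necessary.

Anaesthetised pups will receive 10 µL retro-orbitally, diluted in PBS with 0.001% Pluronic F-68, plus 100 µg tamoxifen in corn oil subcutaneously that session. At scanning age I will record survival and count lesions throughout each brain, confirming shunts with latex and clearing.

Then I will pick the dose averaging one or two. Enrolment is the number requested divided by the product of survival and the suitable fraction, plus spares.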